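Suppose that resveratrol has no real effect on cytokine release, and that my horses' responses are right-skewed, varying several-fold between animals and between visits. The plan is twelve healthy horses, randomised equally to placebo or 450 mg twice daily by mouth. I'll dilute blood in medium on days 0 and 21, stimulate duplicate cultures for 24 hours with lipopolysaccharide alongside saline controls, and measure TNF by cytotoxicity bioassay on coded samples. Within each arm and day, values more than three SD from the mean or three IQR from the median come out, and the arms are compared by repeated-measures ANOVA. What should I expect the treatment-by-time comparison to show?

Let's start with what the assay sees, which is indicator cells dying in response to active TNF. Could resveratrol carried over in the blood protect or kill those cells and mimic a treatment effect? That would probably take micromolar concentrations. We are giving roughly 1 mg/kg per dose of a rapidly conjugated compound, then diluting the blood and the supernatant, so we should be far below that. Shifts in assay sensitivity between days should affect both arms alike if their samples share plates.

Next we have the exclusions, which could manufacture a difference by trimming one arm's high responders. With six values, the furthest any can lie from their mean is five divided by the square root of six, or about 2.04 SD. The three SD rule therefore never fires. The IQR rule can, because quartiles from six skewed values are unstable, so losing a value or two would be unsurprising. That shifts a mean and shrinks the error estimate, and a standard repeated-measures ANOVA drops that horse entirely.

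But how much does that matter? The rule treats both randomised arms alike, so it favours neither direction. It could tip a borderline result and might raise the false-positive rate by a few percentage points, as a rough estimate. It would have to do vastly more to make significance the likely outcome.

So we should expect a non-significant treatment-by-time interaction, roughly nine times in ten or better. Lipopolysaccharide should raise TNF well above saline in both arms, and the group means may wander noticeably between visits, possibly giving a time effect. We would do best to analyse log TNF with all horses retained and show the trimmed analysis alongside it. The confidence interval will be wide, so the result would not by itself exclude a moderate effect.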